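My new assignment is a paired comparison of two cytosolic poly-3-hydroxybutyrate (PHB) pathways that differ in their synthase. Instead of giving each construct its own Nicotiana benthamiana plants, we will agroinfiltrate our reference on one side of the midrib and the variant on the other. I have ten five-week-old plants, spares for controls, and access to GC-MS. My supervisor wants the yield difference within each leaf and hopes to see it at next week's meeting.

Pairing will reduce leaf-to-leaf noise, but it cannot help if both halves are below detection. That is a real risk next week. Reporters peak around days 3–5, when cytosolic PHB may still be unmeasurable. I will ask for a later meeting and work as follows.

1. On day 0, I will bring the pathway and P19 strains to OD600 0.5, combine them equally and infiltrate mature leaves, alternating sides between plants. I will outline the patches and set up pathway-free controls.
2. On day 5, every patch, including the controls, will receive its original mixture again, prepared from fresh cultures.
3. On day 13, I will score damage, then weigh and freeze about 100 mg from each patch. PHB can harm leaves, but that possibility alone is no reason to cut them sooner.
4. I will grind the tissue and wash it once in methanol and twice in ethanol, for an hour at 55°C each time.
5. I will heat it at 100°C for four hours with 0.5 mL chloroform, 1.7 mL ethanol, 0.2 mL hydrochloric acid and methyl 3-hydroxyvalerate as internal standard.
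6. After adding 4 mL of 0.9 M sodium chloride, I will silylate some of the lower phase. I will calibrate the ratio of m/z 189, the PHB derivative, to m/z 203, the standard, against pure PHB.
7. I will calculate paired differences only once the reference clears both the controls and the quantification limit.

A blank immunoblot at harvest will not disqualify either construct, because polymer can remain after the enzymes have disappeared. Any yield difference could reflect stability as well as catalysis.

Day 13 is workable, though not known to be best, and extra time alone might suffice. Until I have tested earlier harvests and singly infiltrated leaves, I am keeping both the second dose and the full wait.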